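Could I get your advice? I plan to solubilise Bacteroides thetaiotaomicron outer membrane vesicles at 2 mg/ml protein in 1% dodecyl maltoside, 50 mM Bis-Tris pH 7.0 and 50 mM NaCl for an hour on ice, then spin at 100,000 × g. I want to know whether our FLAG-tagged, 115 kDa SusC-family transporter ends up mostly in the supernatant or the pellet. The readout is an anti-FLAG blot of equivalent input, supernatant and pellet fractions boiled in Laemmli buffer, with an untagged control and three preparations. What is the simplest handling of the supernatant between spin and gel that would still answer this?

It comes down to whether your supernatant needs concentrating or cleaning before it will run properly. At 2 mg/ml, 10 µl corresponds to 20 µg of starting vesicle protein. Even if your transporter makes up only 0.1% of that, the lane would hold 20 ng when fully extracted, which is normally comfortable for an anti-FLAG blot. You only need to see which fraction holds most of it, and your input lane will show whether there is enough signal.

The detergent is the next consideration, since dodecyl maltoside forms mixed micelles with SDS. That same aliquot contains 100 µg of it, while an equal volume of ordinary 2× Laemmli buffer supplies about 400 µg of SDS. The protein binds only around 30 µg, leaving a good excess. Mixed micelles and vesicle glycolipids may distort the region near the dye front, but that is far from 115 kDa. Boiling in this much SDS should also unfold the barrel, so it should migrate alike in all three fractions.

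Your buffer adds little. After mixing, the salt and Bis-Tris are each 25 mM, and pH 7.0 is close to that of the sample buffer, so stacking should be fine. Precipitation or detergent removal would therefore solve no real difficulty, and either could lose a hydrophobic protein from the supernatant alone, making extraction look poorer than it was. Your equivalent fractions, untagged control and three preparations already cover the comparison itself.

I would load it directly, and I am confident that will answer your question. Draw off the supernatant without disturbing the pellet, mix an aliquot with an equal volume of 2× Laemmli buffer, boil it as planned, and run about 20 µl beside the matching amounts of input and resuspended pellet.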